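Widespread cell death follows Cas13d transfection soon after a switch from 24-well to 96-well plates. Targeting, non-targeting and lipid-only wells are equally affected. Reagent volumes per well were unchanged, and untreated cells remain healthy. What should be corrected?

Scale the transfection mix down about fivefold to sixfold. A 96-well well has roughly 0.32 cm² of growth area, compared with 1.9 cm² in a 24-well plate, so unchanged volumes deliver about six times as much lipid per cell at the same confluence. Equal death in the lipid-only wells, with healthy untreated cells, points to lipid toxicity and gives no reason to change the enzyme or guides.

A typical starting point per well is 100 ng of total DNA and 0.15 to 0.3 µL of a reagent such as Lipofectamine 3000, prepared in 10 µL of Opti-MEM and added to 100 µL of medium. Reduce the DNA and any enhancer along with the lipid to preserve the ratio that worked before. For P3000, that usually means 0.2 µL per well. Make a master mix, since these volumes are too small to pipette accurately on their own.

Aim for 70 to 90% confluence at transfection, because sparse cultures tolerate lipid poorly. For many adherent lines, this means seeding 10,000 to 20,000 cells the day before. Fill the outer wells with PBS and use the inner ones to limit evaporation.

On the next plate, test 0.1, 0.2 and 0.3 µL of lipid with 50 or 100 ng of a GFP plasmid in triplicate, alongside lipid-only and untreated wells. Read fluorescence and viability at 24 and 48 hours, and choose the lowest dose that gives good delivery with viability close to untreated cells.

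If some toxicity remains, replace the medium after four to six hours and leave out antibiotics during transfection. If cells still die at the lowest dose, run the old 24-well conditions alongside a fresh vial of reagent to check the lipid itself. Once the lipid-only and non-targeting wells stay healthy, repeat the knockdown, as measurements from the overdosed plates won't be reliable.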